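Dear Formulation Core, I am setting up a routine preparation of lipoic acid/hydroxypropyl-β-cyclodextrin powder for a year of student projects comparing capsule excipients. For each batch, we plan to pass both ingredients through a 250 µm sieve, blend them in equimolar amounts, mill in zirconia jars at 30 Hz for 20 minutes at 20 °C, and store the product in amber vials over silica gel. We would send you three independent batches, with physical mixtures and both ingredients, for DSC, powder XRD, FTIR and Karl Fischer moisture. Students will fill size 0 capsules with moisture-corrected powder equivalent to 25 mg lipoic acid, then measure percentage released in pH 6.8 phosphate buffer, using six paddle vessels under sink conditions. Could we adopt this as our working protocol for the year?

We can start inside the jar, where a lipoic acid crystal is struck repeatedly for 20 minutes. The surroundings may be at 20 °C, but uninterrupted milling at 30 Hz warms the jar, and impact sites get hotter still. Lipoic acid melts at roughly 60 °C and contains a strained disulfide ring that heat or mechanical force can open. Each molecule may therefore enter a cyclodextrin cavity or join its neighbours in a disulfide polymer. Cyclodextrin may protect it, but only once they have associated.

Would our characterisation tell those outcomes apart? Both could remove the melting peak in DSC and the crystalline reflections in XRD. Both could shift the carbonyl band in FTIR, where disulfide vibrations are weak. Karl Fischer only measures water. Three batches could therefore agree beautifully and resemble a successful complex while containing less intact drug than we weighed in.

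That error would follow the powder into the capsules. Moisture correction would not reveal it, and students could blame incomplete release on their excipients when part of the dose was poorly soluble polymer. If the polymer fraction varied between batches or grew during storage, comparisons across the year would also drift.

The other concerns look manageable. Amber vials limit light-driven ring opening, and silica gel limits water uptake by the cyclodextrin. An equimolar dose is roughly 200 mg of powder, leaving room for excipients in size 0. At pH 6.8 the acid is mostly ionised, so solubility should not restrict release of intact drug.

I would adopt the protocol with one addition: an HPLC assay specific for intact lipoic acid, run against the unmilled physical mixture on each fresh batch and again before use after storage. Extract without reducing agents, which could break down polymer and hide the loss, and accept only batches near their expected content, say 95 to 105%. I am unsure how much polymer will form, but confident that the present tests could miss it.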